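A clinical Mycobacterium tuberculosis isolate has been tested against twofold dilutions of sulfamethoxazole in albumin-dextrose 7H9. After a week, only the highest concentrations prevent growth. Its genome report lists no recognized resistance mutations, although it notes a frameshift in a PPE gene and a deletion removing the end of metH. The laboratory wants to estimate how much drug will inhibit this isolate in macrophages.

The metH deletion matters because methylfolate recycling equals MetH activity plus MetE activity. Here the first term is presumably zero. In B12-free 7H9, MetE suffices. B12, apparently available inside macrophages, represses MetE, so the sum approaches zero. Folate should then become trapped, lowering the MIC.

Therefore, calculate R = MIC without B12 / MIC with B12, titrating upward from 1 µM. Test a MetH-intact strain alongside, expecting R near one. Because both enzymes make methionine, also test B12 plus 1 mM methionine, where persistent sensitization argues against mere starvation. Accept MICs only where drug-free controls grow.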